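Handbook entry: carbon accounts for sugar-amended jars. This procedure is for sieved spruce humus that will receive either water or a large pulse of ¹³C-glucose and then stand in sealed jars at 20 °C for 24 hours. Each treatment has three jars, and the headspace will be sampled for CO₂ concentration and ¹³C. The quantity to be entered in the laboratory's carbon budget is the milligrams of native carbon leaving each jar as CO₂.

The budget entry is a mass of respired carbon, which isotope partitioning measures directly. A large glucose pulse in spruce humus does lower first-day native respiration while raising gross nitrogen mineralisation severalfold. That calls for parallel ¹⁵N assays when CO₂ is meant to stand for decomposition, but the carbon leaving these jars is measured correctly whatever nitrogen does.

1. Give all jars the same volume of liquid, because moisture affects respiration.
2. Measure CO₂ and its ¹³C at sealing and at 24 hours. Correct both for the starting headspace, so that only respired carbon counts.
3. Take the native isotope signature from the water controls, since they contain no added glucose.
4. Calculate native CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control), where A is the atom% ¹³C of the glucose or of the CO₂ respired in each treatment. This removes the sugar's contribution.
5. Average the triplicates and give their spread, so that readers can judge any treatment difference.

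Enter the result as native carbon respired in 24 hours, and leave out the nitrogen assays.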